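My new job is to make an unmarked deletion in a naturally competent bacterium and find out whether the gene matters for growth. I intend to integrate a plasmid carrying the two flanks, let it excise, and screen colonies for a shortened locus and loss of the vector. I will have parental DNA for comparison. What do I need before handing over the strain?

I want to claim that the cell lacks the gene, but my screens only establish that one locus lacks it and that the backbone has gone. A clone made this way can keep a copy somewhere else. If that copy were expressed, I might dismiss a gene that matters.

The evidence amounts to a passing observation in one Bacillus subtilis strain, and nobody knows why or how often it happens. I shouldn't assume it affects my organism, but checking costs one primer pair.

I'll start by placing both primers within the stretch being removed, away from anything shared with paralogs. They should then find that sequence wherever it sits. I need the parent as a positive control, a reaction without template, and an unrelated locus from each purified candidate so that bad DNA cannot pass for absence.

A band means restreaking and extracting again. If it disappears, I'll suspect mixed cells or contamination, and if it stays, I'll drop the clone. I'll hand over only a strain that passes both original screens and this one.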